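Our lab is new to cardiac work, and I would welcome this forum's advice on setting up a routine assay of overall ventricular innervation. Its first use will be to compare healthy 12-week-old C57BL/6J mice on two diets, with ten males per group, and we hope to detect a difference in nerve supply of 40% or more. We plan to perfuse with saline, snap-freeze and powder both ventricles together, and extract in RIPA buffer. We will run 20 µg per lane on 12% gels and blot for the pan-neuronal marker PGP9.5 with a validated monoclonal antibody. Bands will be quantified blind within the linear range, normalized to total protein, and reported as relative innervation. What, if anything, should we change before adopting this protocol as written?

My first thought is that the sampling is sound. Powdering both ventricles averages out regional differences in nerve density, a 12% gel suits a protein of about 25 kDa, and blind, linear quantification against total protein handles the usual blotting errors.

For sample size, if I assume 25% variation between animals, the detectable difference at 80% power is roughly 2.8 × 25% × √(2/10), or 31%, so ten per group looks reasonable. Mouse immunoglobulin light chain runs near PGP9.5 and could attract an anti-mouse secondary, but saline perfusion should remove most of it.

What I find harder to dismiss is the step from band to nerves. In a section, PGP9.5 is convincing because one can see that the stain lies in fibres. A homogenate loses that information, and axons make up a tiny fraction of ventricular mass. Even weak expression in the far more abundant myocytes, fibroblasts or vascular cells could supply much of the band. Antibody validation cannot settle this, since that signal would be real PGP9.5.

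Using healthy mice eases my concern about the induction that accompanies infarction or hypertrophy, but it does not establish that the baseline signal is neural. If only half were, a 40% nerve loss would lower the band by 0.5 × 40% = 20%, which you could easily miss. Diet might also alter the non-neural share without changing any nerves.

I therefore want to see the band fall when nerves are removed. Before adopting the assay, I would run one pilot comparing about four vehicle-treated mice with four given 6-hydroxydopamine to destroy sympathetic terminals, the dominant ventricular supply. Reserve a slice from each heart to measure the loss of PGP9.5-positive fibres, and blot the remainder as planned.

I expect the band to fall less than fibre density does, though I am unsure by how much. If they track closely, adopt your protocol unchanged. Otherwise, compare the diets by fibre density in sections and call the blot result PGP9.5 abundance.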